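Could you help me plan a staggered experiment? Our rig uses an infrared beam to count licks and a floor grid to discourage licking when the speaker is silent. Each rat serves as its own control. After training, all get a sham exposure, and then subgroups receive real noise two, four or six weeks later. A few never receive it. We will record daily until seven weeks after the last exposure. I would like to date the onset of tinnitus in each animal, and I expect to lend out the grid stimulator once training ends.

Hold on to the stimulator. Without it, rats will resume licking in silence, and you will record onsets in animals that have never been exposed. Being its own control does not protect a rat's score from that drift.

1. Before baseline, find the smallest one-second shock that interrupts each rat's drinking on your grid.
2. Leave the opening two seconds of silence unpunished. Shock half of silent licks or fewer, allowing two shocks per preceding band and ten per session at most.
3. Record four stable sessions and use their upper limit as the cutoff, scoring each preceding band separately.
4. Most importantly, freeze these settings for every rat through the sham, waiting and post-noise phases. This much punishment can maintain suppression without erasing tinnitus-like licking.
5. Note the first crossing, but call it lasting only if a band is consistently elevated five to seven weeks after that rat's exposure.

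The exact settings may not transfer to your rig, so check that waiting and unexposed rats remain within cutoff. Treat later remissions cautiously, as relearning could contribute.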